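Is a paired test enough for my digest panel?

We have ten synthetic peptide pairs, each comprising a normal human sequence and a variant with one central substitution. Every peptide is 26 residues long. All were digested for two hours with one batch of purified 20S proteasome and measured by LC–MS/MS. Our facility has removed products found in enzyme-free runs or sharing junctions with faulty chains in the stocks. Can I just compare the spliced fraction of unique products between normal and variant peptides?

Yes, a paired comparison of the overall fractions suits this design.

Those fractions become hard to interpret when one group has shorter substrates than the other. Products carrying an original end are much more likely to be spliced than products from the interior, and they make up more of a short substrate's product list. A length difference can then pass for a sequence effect. All your peptides have 26 residues, and the members of each pair have the same ends, so that imbalance is absent. Your facility has also already screened for synthesis errors.

You can proceed in the ordinary way.

1. Make sure that all the lists were generated with the same search settings and acceptance thresholds, and that each variant was searched against its own sequence.
2. Count each product sequence once per digest. Apply one rule throughout for ambiguous assignments, such as calling a product non-spliced whenever simple cleavage can explain it.
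3. Divide the number of unique spliced products by the total number of unique products. If you have replicate digests, average their fractions to get one value per substrate.
4. Subtract the normal value from the variant value within each pair, and plot the ten differences.
5. If the differences look reasonably symmetric and have no extreme outliers, run a paired t test. The 95% confidence interval is the mean difference plus or minus 2.26 × s/√10, where s is the standard deviation of the differences. Otherwise, a sign test is a simple alternative.
6. Report the underlying counts alongside the fractions. Your sample size is ten pairs, because products from one substrate are not independent observations.

The result will tell you whether these substitutions consistently shift the spliced share of distinct products from these peptides. It will not tell you how much spliced material was made or what cells would present.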